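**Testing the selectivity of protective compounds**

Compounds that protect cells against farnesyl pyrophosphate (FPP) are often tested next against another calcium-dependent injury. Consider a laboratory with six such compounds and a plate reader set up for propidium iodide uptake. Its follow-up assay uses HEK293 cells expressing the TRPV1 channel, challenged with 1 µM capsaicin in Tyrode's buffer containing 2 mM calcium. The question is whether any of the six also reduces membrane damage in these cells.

The timing of calcium addition deserves attention when calcium can precipitate the stimulus. FPP, with its charged pyrophosphate group, is such a stimulus. Giving it in calcium-free saline for 10 minutes before adding 2 mM CaCl₂ lowers the dose needed, probably because more reaches the cells.

Here, however, the stimulus is capsaicin. It has no phosphate group, is essentially uncharged at physiological pH, and stays dissolved at 1 µM in Tyrode's buffer. A calcium-free interval would rescue no material, so the assay should proceed with calcium present throughout.

Wash the cells into Tyrode's buffer containing propidium iodide and preincubate them with each compound for 20–30 minutes. Record a baseline, add capsaicin, and follow fluorescence until the unprotected wells clearly separate from vehicle controls. Divide each reading by its own baseline, then compare the curves with and without compound. Match the solvent across wells, and include compound-only wells to reveal toxicity or fluorescence. If a compound protects, check whether it merely chelates calcium before proposing a shared death pathway.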